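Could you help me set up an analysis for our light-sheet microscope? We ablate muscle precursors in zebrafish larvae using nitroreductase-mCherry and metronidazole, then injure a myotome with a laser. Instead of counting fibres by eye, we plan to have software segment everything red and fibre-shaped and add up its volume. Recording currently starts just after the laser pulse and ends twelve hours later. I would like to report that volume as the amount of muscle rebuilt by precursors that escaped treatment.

Your software would also measure old fibres that have never fused with a labelled precursor. After ablation, injured fibres can turn red rapidly and transiently, probably by taking up mCherry from dying cells. Twelve hours would capture this while missing most real repair, so extend the recording and classify fibres before summing them.

1. Prepare metronidazole and vehicle larvae, each with injured and uninjured myotomes. The controls alone will not reveal the false signal, since it requires ablation and injury together.
2. Acquire a 3D baseline after treatment but before the laser pulse. Revisit the same myotomes a few hours after injury and daily for about three days, keeping settings constant.
3. Track each segmented fibre. Mark those red at baseline as previously labelled. Mark those that redden within hours, only at wounds in ablated larvae, and then fade as probable uptake.
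4. Sum only fibres that gain lasting label from about one to two days, and treat these as candidates for precursor-derived repair. Set the window from vehicle larvae with similar lesions, because larger wounds heal more slowly. Report the excluded fibres separately.
5. Resolve doubtful cases with stacks about every ten minutes. True fusion shows an identifiable mononucleate cell merging with a fibre as its label spreads through it.
6. Measure survival by counting intact mononucleate precursors against vehicle controls. Exclude and report fast-moving, debris-laden phagocytes. Check an independent reporter too, because cells missed by the transgene survive unlabelled.

Successful ablation should greatly reduce newly labelled fibres at two days, even if small lesions seem to heal normally. The size of the bias is not established, but a few false fibres matter when real ones are scarce. Uptake is inferred from timing and conditions, so call it probable, and seek another explanation for persistent label or label in uninjured fibres.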